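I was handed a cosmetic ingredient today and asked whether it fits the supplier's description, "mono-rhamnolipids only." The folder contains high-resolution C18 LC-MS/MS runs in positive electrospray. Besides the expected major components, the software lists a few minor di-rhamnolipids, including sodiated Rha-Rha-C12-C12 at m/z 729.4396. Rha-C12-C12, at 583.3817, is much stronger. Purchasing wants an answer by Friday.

Mono-rhamnolipids can give weak di-rhamnolipid ions during electrospray, apparently by picking up rhamnose released in the source. So I can't challenge the supplier on a formula match, and sugar losses in MS/MS wouldn't settle it either.

What I need most is retention. I'll lay the 729 trace over the 583 trace, then repeat that for every pair 146.0579 Da apart. A separate, earlier peak would point to real di-rhamnolipid in the bottle. A miniature copy of the mono-rhamnolipid peak would suggest something made in our instrument.

Could I have it backward, with 583 a fragment of 729? That can happen, but being heavier doesn't make 729 the parent, and being stronger doesn't prove 583 is. I'll run both kinds of standard to locate them and confirm that our gradient separates them. Since the evidence for addition is thin, I'll also inject pure mono-rhamnolipid at a matching concentration and watch for the heavier ion.

If those checks support addition, I'll write "di-rhamnolipids not detected" and list the coeluting signals as probable source artifacts.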